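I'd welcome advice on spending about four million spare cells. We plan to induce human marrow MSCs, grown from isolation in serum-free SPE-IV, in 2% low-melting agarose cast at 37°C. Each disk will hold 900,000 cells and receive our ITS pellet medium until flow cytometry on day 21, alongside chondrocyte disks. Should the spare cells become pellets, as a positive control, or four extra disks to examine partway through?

Heat injury is what most people fear with agarose, but casting a low-melting grade at 37°C takes care of that.

Look instead at what your controls would cover. One has the right cells in a different setting, and the other has different cells in the right setting. When trouble arises only from a particular pairing of cell and environment, both will pass. A medium with few survival factors leaves room for such trouble, perhaps because some cells rely on touching each other to get by in it.

In your experiment, the unexamined pairing is MSCs with agarose. Good pellets and healthy chondrocytes would reassure you for three weeks while those disks could be dying. Even the final cytometry would be hard to interpret, because about half of the MSCs released from a sound gel may be dead, possibly from the release itself.

Choose the extra disks, and alter the feed too. Your pellet medium can fail to sustain these MSCs in agarose as early as day 10. Make it up with 5% SPE-IV for the main experiment, from the first feed to the last, and the cells should stay viable while still differentiating. Give two spare disks that mixture and two the plain medium, then stain all four for live and dead cells around day 10, without digesting them. The benefit is documented by only one laboratory, so this will tell you how large it is in your hands.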